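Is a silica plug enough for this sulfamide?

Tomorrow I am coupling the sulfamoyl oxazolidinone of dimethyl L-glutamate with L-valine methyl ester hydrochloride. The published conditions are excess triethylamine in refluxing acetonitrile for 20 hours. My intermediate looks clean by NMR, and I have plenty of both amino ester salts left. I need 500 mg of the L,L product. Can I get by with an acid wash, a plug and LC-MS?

That workup could pass a diastereomer mixture as pure. Long heating with base can invert the α-centres, and the epimer survives the wash, probably follows your product through the plug, and has the same mass. If you go ahead, cut the base, temperature and time, follow aliquots, and plan for doubled carbon signals. The second set could approach half the material.

I would use your spare salts instead. Hold the glutamate hydrochloride, 2 M in acetonitrile, at 60 °C to reflux with sulfuryl chloride (3.3 equivalents) for 24 hours. Use no base, and scrub the fumes. Strip the volatiles, triturate with ether for an hour, and concentrate the filtrate. Mix this sulfamoyl chloride, 0.14 M in dichloromethane, with the valine salt (1.1 equivalents). Triethylamine goes in last, over ice: 1.3 equivalents, or up to about 2.1 if conversion stops. After 30 minutes at room temperature, wash with 1 M HCl and brine, then chromatograph.

The problem is sparsely documented, so integrate resolved NH signals before and after purification. Adding some D-valine analogue shows whether they really separate.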